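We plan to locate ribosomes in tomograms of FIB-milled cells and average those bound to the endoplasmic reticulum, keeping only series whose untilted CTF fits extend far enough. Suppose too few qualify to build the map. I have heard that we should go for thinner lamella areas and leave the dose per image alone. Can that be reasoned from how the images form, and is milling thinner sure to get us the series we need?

No, further milling is not sure to work, but selecting already thin areas is sound. In untilted lamella images, thinner areas fit further, while raising dose from about 1 to 9 e⁻/Å² improves the confidence score and scarcely extends the fit. This is known for Dictyostelium at 300 kV with energy filtering, so start from that expectation for your cells.

Begin with counting. With N electrons, relative noise falls as 1/√N, so more dose makes the visible Thon rings cleaner and their fit more confident.

Next add depth. A slab of thickness t spans a defocus range t, so its layers contribute slightly displaced rings. A thicker slab also produces more inelastic and multiple scattering. Dose changes neither the defocus range nor the fraction scattered, though which effect limits the fit is unsettled.

Thick areas may additionally be more contaminated or less well vitrified. Removing material cannot repair bad ice, which is why choosing a thin area and thinning a poor one are different bets.

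Finally, fix the total dose. Dose per image equals that total divided by the number of tilts, so stronger images require coarser steps. Steps of 5° or 10° give larger alignment residuals and poorer ribosome template matching than 1–3°, undermining the particle set for your map.

The procedure follows from this.

1. Fit each motion-corrected image at effective zero tilt, allowing for pretilt, with Gctf or CTFFIND4. Keep both score and resolution.
2. Align by patch tracking, reconstruct and measure local thickness in IMOD.
3. Plot resolution against thickness at similar dose and defocus. A flat plot calls for examining fit settings, drift and contamination, and comparing two doses at matched thickness, before milling differently.
4. Expect a noisy trend favouring thin areas. On seeing it, mill a few thinner lamellae alongside your usual ones, and build the dataset from already thin regions, collecting dose-symmetrically over ±60° from the pretilt in 3° steps at about 3.2 e⁻/Å² per image.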